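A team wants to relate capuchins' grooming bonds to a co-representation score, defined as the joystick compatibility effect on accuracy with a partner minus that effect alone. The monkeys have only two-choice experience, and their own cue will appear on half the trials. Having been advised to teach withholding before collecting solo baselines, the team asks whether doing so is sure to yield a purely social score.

**What goes wrong without training?**
Such capuchins answer almost every solo cue, forcing 50% accuracy and a zero baseline, so nothing gets subtracted.

**Is training sure to fix the score?**
No. It produces partial withholding, on roughly a third of no-go trials, and a solo compatibility effect. However, training might itself create that effect, so the remainder is not guaranteed to be purely social.

**What should the team do?**
Because labs' results differ, it should check absolute accuracy and withholding, expecting near-constant responding. It should then train and retest constant responders, admitting only selective withholders to the grooming analysis.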